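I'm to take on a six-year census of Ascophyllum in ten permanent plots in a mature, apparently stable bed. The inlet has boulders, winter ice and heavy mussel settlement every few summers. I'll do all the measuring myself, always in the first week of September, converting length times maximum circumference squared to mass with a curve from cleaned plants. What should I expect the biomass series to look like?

Seasonal swelling of the reproductive tips is the obvious worry, but a fixed September date takes care of that.

I'm less easy about turning the size of a whole bundle into the mass of one species. A total includes every contributor, whatever I choose to call it. In Burkholderia cultures, glucose that disappears gets booked as carbon taken up, although much has merely become gluconate and is still in the medium.

My uncounted contributor would be mussels caught between shoots. A tenth more girth gives about a fifth more apparent seaweed, so I expect peaks after settlement and dips as the mussels go, even if the bed never changes. I can't say how large, since the evidence is unquantified field experience. Untangling their threads would snap shoots and add real losses of my own making.

I need a measurement that survives the worst mussel year. For plants over 10 cm, I'll record length and circumference 2–3 cm above the holdfast, at constant tension, without opening the canopy. I'll calibrate their product against mass on log scales, using about 200 plants from outside the plots, cleaned before weighing. The fit will be looser than with maximum circumference, so I'll rely on plot totals.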